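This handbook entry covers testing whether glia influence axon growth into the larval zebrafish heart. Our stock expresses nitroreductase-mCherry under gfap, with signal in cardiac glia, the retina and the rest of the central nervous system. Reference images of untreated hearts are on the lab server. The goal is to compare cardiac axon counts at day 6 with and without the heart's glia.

1. Inject metronidazole or vehicle into the caudal vein during days 3 to 5, because bathing also ablates central glia.
2. Find the lowest effective dose by piloting. Whole-body dilution can underestimate cardiac exposure because the heart receives the bolus first.
3. Compare cardiac and retinal mCherry with vehicle on day 6. Expect mainly cardiac loss, since drug reaching nervous tissue may be too dilute to kill. Lower the dose if both fall.
4. Examine the brain directly, because evidence for sparing is limited and comes from the retina.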